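Cells react to handling, and their reaction can pass for normal physiology. Bone precursor cells show a stress signal for hours after replating, possibly from the tension of spreading, so an experiment begun that afternoon starts from a false baseline.

Chick retina also reacts to preparation. Pieces cut with corners tend to develop travelling waves of depolarisation, probably started by small injuries, and healthy tissue can then appear unresponsive to light. Both artefacts begin before measurement does.

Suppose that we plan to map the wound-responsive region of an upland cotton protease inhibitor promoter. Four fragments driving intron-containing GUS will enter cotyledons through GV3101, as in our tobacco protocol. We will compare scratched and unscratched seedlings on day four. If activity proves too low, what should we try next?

Stronger delivery means more provocation before the test, which can activate the very response being tested. Like replating or cutting, inoculation reaches the controls too. Unscratched tissue may read high, hiding a responsive fragment, and overnight rest is no proven cure here.

The cotton strain ranking is unexplained and approximate. LBA4404 gives about ten times GV3101's activity and four times EHA105's, but both it and Silwet L-77 increase wound-responsive transcription.

1. Start with LBA4404 when signal is the only concern.
2. For this wound study, move every fragment to EHA105 at an OD600 of 0.8–1.0.
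3. Add 165 µM acetosyringone and 0.01% Tween 20.
4. Compare the wound marker GhWRKY40 in unscratched inoculated and untreated seedlings.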